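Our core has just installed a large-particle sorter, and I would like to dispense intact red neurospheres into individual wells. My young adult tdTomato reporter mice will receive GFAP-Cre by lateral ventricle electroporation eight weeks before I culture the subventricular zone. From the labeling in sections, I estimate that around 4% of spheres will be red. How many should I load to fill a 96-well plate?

Expect nearly zero red spheres however many you load. Electroporation predominantly tags the ependymal layer and misses sphere-forming cells, so labeling in sections, even of some neurons, cannot predict your yield. Red events will mostly be transient 5-10-cell clumps.

Switch to tamoxifen-induced GFAP-CreERT2 reporters, which also label deeper astrocytes. Gate on sphere size before color, and verify that sorted positives passage. Measure the red fraction p, then load at least 96/p spheres. The evidence is limited, so compare both routes in about three mice each before reserving the sorter.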